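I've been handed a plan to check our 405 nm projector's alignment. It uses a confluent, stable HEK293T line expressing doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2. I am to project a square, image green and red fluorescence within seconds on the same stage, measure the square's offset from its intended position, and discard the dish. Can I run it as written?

The red signal fades within minutes, but imaging within seconds takes care of that.

I do notice an enzyme tethered at both ends. Where freedom takes two inefficient cuts, few molecules get both. That is a possible, unproven reason why this fusion can turn red yet fail to recombine. For lineage marking I would want full-length Cre followed by one PhoCl and tandem ERT2s.

But my measurement is the position of the colour change. PhoCl converts where the light lands, whether or not Cre subsequently gets free, and the dish is thrown away before recombination could matter. Even if no enzyme were released, the square would be in the same place.

I'll keep the line and run the plan: induce until the green is clear, project the square, image both channels immediately and record the offset.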